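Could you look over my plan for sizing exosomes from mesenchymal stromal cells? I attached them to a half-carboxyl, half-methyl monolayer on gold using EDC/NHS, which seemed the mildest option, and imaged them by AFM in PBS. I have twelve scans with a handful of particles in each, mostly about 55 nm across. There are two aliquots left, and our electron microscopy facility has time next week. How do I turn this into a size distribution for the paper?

Images like yours record only what stuck to the chip and survived attachment. Your chemistry can capture few exosomes, flatten them and yield about half their true diameter, possibly because large ones burst or never bind. Converting volumes to spheres cannot undo either loss, so change the surface first.

1. Cover freshly cleaved mica with 100–200 µL of 0.01% poly-L-lysine, then the same volume of 0.2% aqueous glutaraldehyde, then 15 µL of exosomes in amine-free buffer. Give each 30 minutes and follow each with a PBS rinse at pH 7.2. This usually holds more vesicles and keeps them taller.
2. Image under PBS within a day, tapping with a cantilever near 0.1 N/m.
3. For about 100 particles, obtain height H and tip-corrected diameter D, and calculate (D²H)^(1/3).
4. Send the other aliquot for electron microscopy, and publish the distribution from the surface that agrees better.

That last step matters because the case for mica rests on little evidence. If your gold scans lack the large exosomes, set them aside.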